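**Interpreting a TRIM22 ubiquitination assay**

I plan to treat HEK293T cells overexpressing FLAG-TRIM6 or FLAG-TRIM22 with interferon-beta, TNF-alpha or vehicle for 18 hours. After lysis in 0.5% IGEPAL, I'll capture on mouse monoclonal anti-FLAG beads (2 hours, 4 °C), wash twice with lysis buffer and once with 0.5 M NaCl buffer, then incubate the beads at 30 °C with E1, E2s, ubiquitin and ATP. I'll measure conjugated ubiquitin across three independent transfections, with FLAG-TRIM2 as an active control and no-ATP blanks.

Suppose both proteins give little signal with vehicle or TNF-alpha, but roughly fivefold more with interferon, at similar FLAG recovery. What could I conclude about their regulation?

Let's draw what sits on the beads: our tagged TRIM, a large excess of mouse IgG, and anything that binds either. The assay counts ubiquitin conjugates whichever ligase made them, so we should ask whether interferon adds one.

It does. TRIM21 is interferon-inducible, binds IgG Fc tightly, including mouse IgG, and is a vigorous ligase when clustered on antibody. Lysis gives it two hours with our beads, and one salt wash is unlikely to clear it. Because our baseline is low and the enzyme turns over repeatedly, a little could supply the whole fivefold rise. That would also explain why two different TRIMs respond alike, and why TNF-alpha does little.

Would our controls notice? Equal FLAG recovery says nothing about passengers, TRIM21 also needs ATP, and TRIM2's own activity could mask the addition.

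So we can't conclude that interferon activates TRIM6 or TRIM22. The likeliest explanation is endogenous TRIM21 captured by the antibody. We should run interferon-treated empty-vector lysate on the same beads, where I'd expect a similar rise, and blot the beads for TRIM21. Then we repeat in TRIM21-knockout cells or with Fc-free nanobody capture. Only an increase that survives would support regulation of our proteins or their partners.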